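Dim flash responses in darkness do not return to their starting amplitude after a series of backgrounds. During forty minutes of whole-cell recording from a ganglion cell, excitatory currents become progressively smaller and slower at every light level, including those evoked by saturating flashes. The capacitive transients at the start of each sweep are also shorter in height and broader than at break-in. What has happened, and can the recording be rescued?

Your series resistance has almost certainly risen, usually because membrane is resealing over the pipette tip. That lowers and broadens the capacitive transients and makes synaptic currents smaller and slower at every light level. Lingering adaptation or retinal rundown could contribute, but neither would change the transients.

If you still have the cell, you can often reopen it:

- Apply brief, gentle suction while watching the test pulse. If that fails, try very slight positive pressure or a short zap.
- If access recovers, reset compensation to about 50 to 75% and repeat the dim and saturating flashes in darkness. Responses that stay small suggest rundown as well.
- If it doesn't, move on. Normal sensitivity in a fresh neighbor tells you the tissue is still usable.

For the existing data, estimate series resistance in each sweep as the voltage step divided by the peak transient current. Keep the stretch before it rose by about 20 to 25%. I wouldn't rescale later sweeps, because the drift is confounded with background order and also distorts kinetics.

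Next time, use 3 to 4 MΩ pipettes with freshly filtered internal, clear the inner limiting membrane well, and check for pipette drift. Bracket each background with dark flashes so that a late failure costs only part of the series.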